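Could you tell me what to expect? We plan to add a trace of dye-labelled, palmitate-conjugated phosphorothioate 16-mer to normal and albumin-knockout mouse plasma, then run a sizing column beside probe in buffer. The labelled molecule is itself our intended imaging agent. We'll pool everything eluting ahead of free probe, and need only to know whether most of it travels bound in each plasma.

Many would worry that the dye alters binding, but the dyed molecule is the one you intend to use.

You are also reading a mixture by size, where similar species merge and the familiar one gets the credit. Blots of the cell-death protein gasdermin D overstate activation that way, by combining two nearly equal fragments. Here, an albumin-sized peak can include other carriers, and it can persist without albumin, plausibly on histidine-rich glycoprotein, instead of moving to lipoproteins.

That misleads only someone who needs the carrier's name or size. Your pool counts albumin, its neighbours and lipoproteins alike, so exchanging one for another can't change the verdict.

Expect mostly bound probe in both plasmas, although knockout evidence is limited. Run the column as planned, divide the pooled signal by the total recovered, and report that as the bound fraction.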